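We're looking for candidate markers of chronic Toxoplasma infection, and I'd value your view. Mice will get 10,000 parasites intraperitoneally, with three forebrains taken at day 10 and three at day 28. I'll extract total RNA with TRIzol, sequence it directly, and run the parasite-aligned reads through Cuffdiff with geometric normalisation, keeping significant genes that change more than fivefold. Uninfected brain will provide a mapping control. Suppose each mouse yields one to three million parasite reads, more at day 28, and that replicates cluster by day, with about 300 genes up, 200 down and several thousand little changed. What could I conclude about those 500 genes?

Each gene's read count depends on the amount of parasite RNA in the tissue and that transcript's share of it, so the larger day 28 yield deserves a look. If parasites simply became more numerous without changing expression, all their transcripts would rise by about the same factor. Geometric normalisation on parasite-aligned reads estimates and removes that factor, leaving almost nothing past a fivefold threshold. Your yields differ by threefold at most, and you have changes in both directions against several thousand stable genes. That is the pattern the normalisation needs, and burden alone would not produce it.

Mouse transcripts could supply false parasite reads, especially as inflammation changes between the two days. However, cross-mapping should be confined to a few conserved or repetitive sequences, most of which your uninfected brain will expose. It is not a credible source of hundreds of changes. Likewise, ribosomal reads in total RNA could reduce useful depth, but with thousands of genes quantified and replicates separating by day, this should mainly affect the weakest transcripts. Be cautious about exact ratios for genes with almost no day 10 reads.

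You can conclude that these 500 genes differ in relative transcript abundance between the acute and chronic brain parasite populations, most plausibly reflecting the shift from tachyzoites to bradyzoites. The roughly 300 that rise are sound candidate markers of chronic infection, and the 200 that fall are associated with acute infection. I would expect BAG1, LDH2 and ENO1 in the first group and SAG1 in the second. Prioritise genes that are abundant in all three day 28 mice and low at day 10, bearing in mind that protein expression, diagnostic usefulness and any role in persistence would each need separate validation.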